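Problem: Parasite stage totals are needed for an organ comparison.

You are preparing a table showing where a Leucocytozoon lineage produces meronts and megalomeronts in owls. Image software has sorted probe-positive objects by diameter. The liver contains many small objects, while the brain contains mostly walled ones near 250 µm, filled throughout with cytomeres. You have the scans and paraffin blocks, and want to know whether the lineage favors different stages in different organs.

Test whether the large objects are bounded by vessel walls before comparing organs. A vessel stuffed with ordinary meronts is scored by size as one megalomeront, which adds a false megalomeront and removes many meronts. That alone could create an apparent organ preference.

Stain adjacent 2 µm sections with H&E, the probe and an alpha-smooth muscle actin antibody, using normal vessels as controls. Look for actin around the wall together with a cellular lining, erythrocytes inside an unbroken boundary, and branches. Require several features to agree, since capsules can contain actin-positive myofibroblasts. Search further levels for a central body, the greatly enlarged host nucleus.

Rebuild the table with separate columns for single meronts, intravascular meront clusters, megalomeronts and undetermined structures. Clusters need both actin and vascular anatomy, while megalomeronts need one enlarged cell with a central body. Keep cluster diameters out of individual size averages.

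These criteria have had little validation. Check whether your conclusion survives counting the undetermined structures first as clusters and then as megalomeronts.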